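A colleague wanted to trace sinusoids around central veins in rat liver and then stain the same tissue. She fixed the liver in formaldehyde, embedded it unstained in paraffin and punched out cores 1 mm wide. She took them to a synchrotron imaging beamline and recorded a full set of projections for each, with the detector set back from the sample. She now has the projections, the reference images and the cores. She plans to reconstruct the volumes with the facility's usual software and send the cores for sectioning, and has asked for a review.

Her plan is sound, and she should go ahead.

Unstained liver in wax can be troublesome on a laboratory scanner. Protein and paraffin differ only modestly in density, and a laboratory source has limited flux and coherence with which to reveal that difference. On such an instrument, one pilots paraffin with narrow cores, long scans, drift correction and phase retrieval. If contrast remains inadequate, freeze-drying fixed, unstained liver reveals its microanatomy, and embedding afterwards still allows H&E and immunostaining. The architecture largely survives, but the piece may keep only about 30% of its volume, or two-thirds of its length.

These cores, however, were scanned at a synchrotron. Its bright, coherent beam makes faint boundaries in wax visible through phase contrast, so she has no reason to accept extra preparation and shrinkage. She can proceed as usual:

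1. Correct the projections with the flat and dark reference images, and check for movement during each scan.
2. Apply the beamline's standard phase retrieval, using the recorded energy, distance and pixel size, and reconstruct the volumes.
3. Confirm the scale. Voxel size equals effective detector pixel size × R1/(R1 + R2), where R1 runs from source to sample and R2 from sample to detector. With a distant source, that ratio is nearly one. Several voxels should span a sinusoid.
4. Page through the first volume and confirm that sinusoids can be followed into a central vein.
5. Section that core, stain it with H&E and compare it with the matching slices. Results in paraffin are mixed between laboratories, so this check is worthwhile on any setup.
6. Section and stain the remaining cores, then align the slides to the volumes by their vessels, allowing for distortion from cutting.

She can then trace the sinusoids from the data she already has.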